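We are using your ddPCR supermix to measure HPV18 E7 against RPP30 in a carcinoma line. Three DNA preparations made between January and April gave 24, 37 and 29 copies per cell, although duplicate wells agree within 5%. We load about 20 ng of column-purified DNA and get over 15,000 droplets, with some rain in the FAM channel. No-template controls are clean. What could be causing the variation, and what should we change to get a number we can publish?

The likeliest cause is undigested tandem copies. Linked E7 copies share a droplet and count as one, so preparations with different shearing give different results while duplicates agree.

1. Rerun all three preparations on one plate, with and without digestion. Use 2 to 5 units per reaction of an enzyme such as HaeIII or MseI, checking that it cuts within the repeat but in neither amplicon. Higher, converging values confirm linkage, and rain often improves.

2. Reduce the input. At 20 ng, E7 may approach saturation, making the result sensitive to threshold placement. Try 2 and 5 ng, which should give the same ratio. If rain persists, run a 55 to 65 °C annealing gradient.

3. If digested preparations still differ, suspect drift in the culture or the reference. Compare passage numbers and add a second reference on another chromosome. A shift between references suggests host copy changes, while E7 shifting against both suggests a real viral change.

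For publication, measure three independent, digested preparations from a narrow passage range, and report the mean, SD and passage following the digital MIQE guidelines. Carcinoma lines are often aneuploid, so report E7 per RPP30 copy unless you have established the RPP30 copies per cell.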